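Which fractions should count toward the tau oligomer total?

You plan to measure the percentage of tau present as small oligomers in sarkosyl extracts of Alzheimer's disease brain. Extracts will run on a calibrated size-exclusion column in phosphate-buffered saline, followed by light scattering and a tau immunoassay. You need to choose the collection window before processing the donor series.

Choose the window only after checking size without the column. Certain protease-resistant prions from late-disease rodent brain, treated with sarkosyl and dodecyl maltoside, stick to Superdex 200 in detergent-free buffer and emerge near albumin despite being large. Experience differs among prion labs, and it is an open question whether your tau does the same. If it does, large aggregates would inflate your oligomer percentage.

1. Run a representative load and the candidate fractions on velocity gradients. This is the deciding test. A starting recipe borrowed from prion work is 4–48% iodixanol at 200,000 × g for 1 h at 4 °C. Match sample density to the top of the gradient, and include 15–665 kDa standards.

2. Run monomeric tau in parallel, since its extended shape makes globular standards an imperfect guide. Assay every fraction and any pellet. Read the positions as size bounds, remembering that rare small species may go undetected.

3. Inject sarkosyl alone at the extract's concentration. Do not count as protein any scattering peak that also appears in this run.

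4. For an interim check, centrifuge 300 μL each of the load in sarkosyl, the candidate pool and buffer-matched thyroglobulin at 25,000 × g for 30 min. Assay the upper half, lower half and pellet. Reject the column's size label if both tau samples have more in the pellet than in the upper half while thyroglobulin stays suspended. Otherwise, leave size unassigned until the gradients are read.

5. Try repeating the chromatography with extraction buffer as the eluent. Movement toward the void would suggest retention, although it would not show that the new conditions size tau correctly.

Use a column window for the donor series only if the gradients of both load and fractions support it. If they conflict with the column, calculate the oligomer percentage from gradient fractions of the whole extract.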